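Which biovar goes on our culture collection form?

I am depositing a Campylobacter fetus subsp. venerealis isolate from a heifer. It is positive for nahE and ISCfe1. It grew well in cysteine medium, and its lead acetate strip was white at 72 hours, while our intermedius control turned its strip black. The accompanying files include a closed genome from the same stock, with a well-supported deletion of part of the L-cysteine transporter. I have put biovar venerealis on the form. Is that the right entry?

Best answer: Yes, submit it as biovar venerealis.

The time to hesitate is when a white strip at three days is your only evidence for the biovar. Intermedius has a complete transporter, but something like one isolate in five releases H₂S too slowly to register that early. In that situation you would withhold the name, extend the incubation to five days, and settle a continuing negative with the transporter PCR.

Your genome removes that doubt. The partial transporter deletion is the very feature that accounts for biovar venerealis failing to make H₂S from cysteine, and it is what the PCR would be looking for. You have already seen it in the stock you are depositing, so you have no reason to suspect a slow intermedius. Neither a longer incubation nor another PCR is needed.

The rest fits as well, since both subspecies markers are present and the positive control shows that the medium and paper worked. Enter the phenotype as "H₂S negative by lead acetate strip in cysteine medium at 72 hours", and cite the deletion alongside it.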